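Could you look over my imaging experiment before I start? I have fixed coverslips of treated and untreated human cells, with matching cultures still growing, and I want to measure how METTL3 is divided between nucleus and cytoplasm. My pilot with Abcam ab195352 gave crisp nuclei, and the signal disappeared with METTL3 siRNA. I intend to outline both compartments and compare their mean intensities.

Stain with Proteintech 15073-1-AP instead. Although ab195352 recognizes both pools on westerns, it largely misses cytoplasmic METTL3 in immunofluorescence, inflating nuclear-to-cytoplasmic ratios. Your siRNA control shows that the visible signal is specific, but cannot expose protein that never stained.

This finding comes from one laboratory, so confirm cytoplasmic detection yourself. Blot clean fractions from the matching cultures and, if possible, express tagged METTL3 in depleted cells and stain the tag. Compare compartment intensities once your antibody shows cytoplasmic protein where those readouts do, with changes in the same direction.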